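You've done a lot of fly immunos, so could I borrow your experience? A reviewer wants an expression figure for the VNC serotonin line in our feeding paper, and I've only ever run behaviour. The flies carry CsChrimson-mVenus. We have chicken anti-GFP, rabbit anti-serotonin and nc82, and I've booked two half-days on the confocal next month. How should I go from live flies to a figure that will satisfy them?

I haven't worked at a bench myself, but the standard whole-mount stain suits your antibodies well. Use the exact behavioural genotype and image both brain and VNC, since the reviewer will want to know which cells are labelled, whether they contain serotonin and whether the brain is spared. Practise on 20 spare flies this week, because dissection is the hard part, and start staining ten days before your first session.

Dissect about ten experimental flies and a few no-driver controls in cold PBS. Fix in 4% paraformaldehyde for 25 minutes at room temperature, wash three times for 20 minutes in PBS with 0.3% Triton, and block for an hour in 5% normal goat serum. Incubate for two days at 4 °C with anti-GFP (1:1000, which recognises mVenus), anti-serotonin (1:500) and nc82 (1:30). Wash, then give two days in the dark with highly cross-adsorbed goat anti-chicken 488, anti-rabbit 568 and anti-mouse 647, each at 1:500. Wash again and mount in Vectashield, with spacers to prevent crushing. Rinse pipette tips in Triton buffer first so the tissue doesn't stick.

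Use the first session for whole brains and cords at 20x with 1 µm steps, scanning sequentially and keeping settings identical for controls. Use the second for cell bodies at 40x or 63x, ideally ten days later so you can restain. If nc82 is dim in the centre, lengthen the incubations. If only serotonin is weak, use fresh fixative, fix sooner after dissection and try 1:250.

For the figure, show brain and VNC maximum projections with GFP in green over grey nc82. Add single-slice close-ups of GFP, serotonin in magenta and the merge, since projections can create false overlap. Include scale bars, the control, and counts from at least five flies of GFP cells per neuromere and the fraction that are serotonin positive. Report any brain cell bodies, distinguishing them from fibres ascending from the cord.

If your line is the Trh-Gal4/tsh flip-out, inspect the brain's lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters, where a few cells can remain labelled. The SEL cells sit where sugar-responsive neurons do, so they might affect feeding, though that's untested. If you find either group, show and count the cells, and attribute the phenotype to them and the VNC together until they're tested separately.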